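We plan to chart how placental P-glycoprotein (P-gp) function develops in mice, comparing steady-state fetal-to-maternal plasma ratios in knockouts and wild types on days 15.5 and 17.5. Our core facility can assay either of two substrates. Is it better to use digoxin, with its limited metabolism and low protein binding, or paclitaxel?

**Best answer:** This design assumes that a substrate has to face the transporter to get across. One that has a side entrance will look much the same however the transporter changes.

Here the likely side entrance is the gap junctions that connect the placenta's two syncytial layers, bridging the membrane that holds P-gp. Slender, poorly permeable digoxin appears to pass through them. Its knockout effect is slight at both ages, so you would wrongly describe a weak barrier that never matures.

Choose paclitaxel, which is bulky and lipophilic, and expect a severalfold knockout effect that is larger at the later age. Infuse about 3 µg/h subcutaneously for 48 hours and verify the plateau. You must also measure binding, because fetal albumin triples over those two days. Do equilibrium dialysis for each age and genotype, then multiply each total ratio by the fetal-to-maternal ratio of unbound fractions.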